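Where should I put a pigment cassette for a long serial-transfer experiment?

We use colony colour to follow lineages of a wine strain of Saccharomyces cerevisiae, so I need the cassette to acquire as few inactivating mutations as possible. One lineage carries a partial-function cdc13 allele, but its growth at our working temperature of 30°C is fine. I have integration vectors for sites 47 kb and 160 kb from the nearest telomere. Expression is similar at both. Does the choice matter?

Pick the 160 kb site. A partly uncapped strain can grow perfectly well while occasional cells strip one DNA strand back 70 kb or more from the end. The remaining strand mutates very readily, and survivors pass those changes on. At 47 kb, I would plan on about four times as many inactivating mutations per division. By around 90 kb, that penalty should be gone.

The distances are based on just one allele on one arm, and your wine background may differ. To check, use a haploid derivative lacking native CAN1 and put CAN1 at each candidate site, with matching CDC13 controls. From stocks kept at 23°C, grow a dozen or more cultures of each at 30°C, then plate on canavanine at 23°C. With resistant fraction f and final population N, solve μ = f/ln(Nμ) numerically and compare median rates using 95% confidence intervals.

An excess confined to the mutant's outer site, which vanishes when you delete REV3, points to exposed single-stranded DNA. Ddc1 foci would add evidence of uncapping.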